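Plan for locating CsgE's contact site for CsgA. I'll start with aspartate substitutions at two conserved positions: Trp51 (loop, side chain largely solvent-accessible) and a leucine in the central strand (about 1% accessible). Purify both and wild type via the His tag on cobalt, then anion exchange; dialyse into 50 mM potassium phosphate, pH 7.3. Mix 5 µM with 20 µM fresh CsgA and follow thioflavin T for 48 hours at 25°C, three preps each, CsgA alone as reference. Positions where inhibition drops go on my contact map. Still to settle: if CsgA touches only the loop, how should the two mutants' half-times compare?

Mapping contacts by substitution works best on exposed side chains of stably folded proteins, because it assumes that you remove a contact while leaving everything else in place. Trp51 reasonably fits that assumption. An exposed loop can usually accept aspartate, although you should check oligomeric state, since CsgE self-associates and exposed aromatics can contribute to that.

Your leucine doesn't fit. At 1% accessibility it is part of the core, and aspartate both removes its packing and buries a charge. That typically costs very roughly 3 to 6 kcal/mol or more, comparable to the entire stability of a small protein like CsgE. Misfolding is therefore likely, and it would disrupt the loop's presentation too. Cobalt and anion exchange won't guarantee a fold, since both can recover soluble misfolded protein. Three preps would simply reproduce the defect.

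So even if CsgA touches only the loop, I expect both mutants to give shorter half-times than wild-type CsgE, moving towards CsgA alone. W51D would do so to the extent that Trp51 contributes to binding, while the leucine mutant could lose as much inhibition or more through misfolding, if it purifies at all. Your rule would then put a false contact on the central strand. Compare far-UV CD, thermal melts and size exclusion with wild type before mapping either position, and test the strand using outward-facing residues instead. Count lost inhibition as evidence of contact only when fold and assembly are preserved.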